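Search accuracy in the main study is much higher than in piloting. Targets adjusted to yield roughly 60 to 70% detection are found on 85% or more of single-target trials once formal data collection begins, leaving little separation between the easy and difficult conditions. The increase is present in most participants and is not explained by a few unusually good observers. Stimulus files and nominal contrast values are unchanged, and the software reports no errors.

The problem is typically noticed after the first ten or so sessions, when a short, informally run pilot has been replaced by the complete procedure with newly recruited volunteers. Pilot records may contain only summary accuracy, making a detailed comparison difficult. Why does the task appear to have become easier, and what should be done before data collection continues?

The likeliest explanation is practice. A short pilot measures people while they are still learning the targets, whereas the full procedure provides more instruction and many more trials. Plot main study accuracy by block, including practice trials. A rise from around 65% supports learning, and the remedy is to calibrate after performance has levelled off.

If accuracy is high from the outset, check viewing conditions next. Identical files can differ in visibility with the monitor, brightness, room lighting, image scaling or viewing distance. Compare luminance, target size and exposure duration on both setups, then standardise them. Running a few people on both is a quick test that needs no pilot records.

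Compare the instructions too. When people end their own searches without feedback, promising at least one target keeps them looking until they find it, which particularly helps difficult targets. Suspect this if most misses are timeouts. Unless the design needs that promise, say that a display may contain none.

Otherwise, the volunteers may simply search more carefully than the pilot observers did, especially if payment or instructions reward accuracy. Long searches before giving up would fit this, and call for consistent instructions and time limits. A small pilot may also have given a poor estimate.

Pause collection and recalibrate with six to eight new volunteers under the complete procedure, using four or five contrast levels and saving every trial. If individuals differ widely, set contrast for each with a staircase after practice. Treat the completed sessions as a separate pilot, and document the change before restarting.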